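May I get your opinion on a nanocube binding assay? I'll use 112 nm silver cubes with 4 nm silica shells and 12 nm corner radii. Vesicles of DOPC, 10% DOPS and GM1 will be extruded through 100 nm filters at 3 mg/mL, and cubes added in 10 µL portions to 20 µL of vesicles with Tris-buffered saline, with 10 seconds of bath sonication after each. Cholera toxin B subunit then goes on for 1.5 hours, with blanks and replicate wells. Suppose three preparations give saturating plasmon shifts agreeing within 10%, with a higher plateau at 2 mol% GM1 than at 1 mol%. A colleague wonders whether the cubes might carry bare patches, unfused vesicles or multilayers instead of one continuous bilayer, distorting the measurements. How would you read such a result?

I picture a vesicle meeting a cube: it touches hydrophilic silica in saline, flattens, ruptures and spreads, helped by each brief sonication. DOPC is fluid, and salt screens the repulsion from DOPS. The 12 nm corners demand some bending, but a fluid bilayer can manage that. With 60 µg of lipid, roughly 150 square centimetres of bilayer, I expect ample material to close gaps.

During the 1.5-hour wait, further vesicles meet a negatively charged membrane, which discourages stacking. Some defects or attached vesicles could survive, but to explain the result they would have to change systematically with just one extra percent of GM1 and recur across three preparations. Agreement alone cannot exclude a consistent defect, but protein sticking to bare silica would not track GM1, and extra layers would mainly weaken the signal.

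An arriving B subunit could also be intercepted by leftover free vesicles. That would raise the concentration needed for saturation, affecting apparent affinity, but should barely change a plateau actually reached.

I would read the result as reproducible, GM1-dependent binding to a functional supported bilayer, with greater capacity at 2 mol%. It doesn't prove every cube is flawlessly coated, but coating defects are unlikely to alter that conclusion.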